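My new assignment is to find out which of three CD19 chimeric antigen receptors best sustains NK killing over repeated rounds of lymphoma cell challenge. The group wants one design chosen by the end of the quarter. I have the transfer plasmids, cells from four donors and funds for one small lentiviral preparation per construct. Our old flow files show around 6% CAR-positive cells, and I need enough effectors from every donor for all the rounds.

Working backwards, the ranking depends on gene delivery. At 6% positive, native killing by unmodified cells could swamp differences between receptors, and sorting would leave too few effectors. Extra vector is unaffordable and pays back poorly anyway.

The change most worth making is to transduce in medium thickened to about 3 cP. Reporters gain around five- to eightfold without measurable harm to the cells. For CARs I'll budget on fivefold at best. That still beats commercial enhancers, and stacking them on top is pointless.

Before ordering, I must specify the BaEV envelope. NK cells are rich in its receptors, which the effect seems to need, whereas VSV-G would hardly respond. I'll titre all three lots on NK cells, since HEK293T numbers would underestimate them.

Meanwhile I'll dissolve roughly 56 kDa methylcellulose to 3% in basal medium and use that one batch throughout. I need capillary flow times at 37°C for water and 0.1–0.8% dilutions. Each viscosity is about 0.69 × dilution time / water time, and interpolating its logarithm gives me the percentage, C, for 3 cP. A 200 µL well then takes 200 × C / 3 µL of stock. I mustn't add extra for luck, because the response turns down past the optimum.

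The remaining volume holds vector, medium and 100,000 cells expanded for seven days, with IL-2 at 100 U/mL final. Vector volumes will differ among constructs, so I'll balance them with medium. Otherwise I could mistake a viscosity difference for a better CAR. After 24 hours in 96-well plates, I'll wash warm and resume expansion.

Experience with this is limited to small culture experiments, so I'll pilot unthickened, 2, 3 and 4 cP wells within donors, then step the vector down. Day-nine viability, CAR frequency and live CAR-positive counts will avoid early pseudotransduction. Once I've confirmed that killing is intact, I'll match CAR-positive and total cell numbers across constructs and begin the challenges.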